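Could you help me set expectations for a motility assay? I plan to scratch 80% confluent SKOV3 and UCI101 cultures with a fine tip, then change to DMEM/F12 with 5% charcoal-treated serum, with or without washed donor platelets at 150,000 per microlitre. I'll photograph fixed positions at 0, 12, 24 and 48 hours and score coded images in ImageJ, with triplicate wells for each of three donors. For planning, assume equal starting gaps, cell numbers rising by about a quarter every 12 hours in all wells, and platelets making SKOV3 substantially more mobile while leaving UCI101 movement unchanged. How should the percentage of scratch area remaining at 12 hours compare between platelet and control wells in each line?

At 12 hours, SKOV3 wells with platelets should have a clearly smaller percentage of scratch area remaining than their controls. UCI101 wells should have about the same percentage remaining with or without platelets, although their gaps should still narrow.

A scratch closes through both movement and division, so it is natural to wonder whether platelet growth factors could speed closure just by producing more cells. That would require faster growth in the platelet wells, whereas your assumption is that numbers rise by about 25% everywhere. Division therefore helps close every gap, but it cannot account for a difference between treated and control wells. With equal starting gaps and the same medium, the extra SKOV3 closure reflects its greater mobility. In UCI101, neither movement nor growth changes, so there is nothing to separate the two conditions.

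The size of the SKOV3 difference depends on gap width and how fast the edges advance. Purely as an illustration, if each edge of a 500 µm gap advances 75 µm in controls and 150 µm with platelets, 70% and 40% of the area would remain, respectively. The two lines may have different baseline speeds, so compare each with its own control.

For each fixed position, divide the open area at 12 hours by its area at time zero and multiply by 100. Average the positions within each well and then the triplicate wells, giving one platelet-minus-control difference per donor for each line. Expect those three differences to be negative for SKOV3 and scattered around zero for UCI101.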